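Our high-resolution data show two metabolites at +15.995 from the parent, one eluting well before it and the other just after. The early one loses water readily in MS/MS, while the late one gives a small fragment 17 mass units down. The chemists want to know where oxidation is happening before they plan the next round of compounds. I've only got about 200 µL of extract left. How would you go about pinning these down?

My best bet is aliphatic hydroxylation for the early peak and an N-oxide for the late one. Easy water loss suggests an alcohol, while N-oxides often elute just after the parent and can lose a hydroxyl radical.

1. Check the exact loss in your existing data. A loss of 17.003 is OH and supports an N-oxide, or a sulfoxide if you have sulfur. A loss of 17.027 is ammonia and says little about the oxidation.
2. Compare both spectra with the parent's. Fragments shifted by 15.995 bracket the site, but unshifted ones can mislead because the oxygen is easily lost.
3. Treat 20 µL with a few microlitres of titanium(III) chloride solution for about an hour on ice, alongside an acid-only control. An N-oxide should revert to parent while the alcohol survives. Sulfoxides can also be reduced.
4. Inject 5 µL using D2O mobile phase. Hydroxylation adds one exchangeable hydrogen, whereas a tertiary N-oxide or sulfoxide adds none.
5. Ask the chemists to oxidise some parent with about one equivalent of mCPBA, then compare spectra and co-inject. A match with their characterised product is your strongest evidence.

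Freeze at least 100 µL in aliquots. MS will probably narrow the alcohol only to a region, which may be enough for planning. If they need the exact carbon, scale up a fresh incubation and isolate tens of micrograms for cryoprobe NMR.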